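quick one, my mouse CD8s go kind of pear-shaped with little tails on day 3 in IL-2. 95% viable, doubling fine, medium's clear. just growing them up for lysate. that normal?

Yes, that's normal. Activated CD8s in IL-2 polarise and crawl, and the little tail is the uropod at the back of the cell. With 95% viability, steady doubling and clear medium, just carry on.

Keep them at roughly 0.3 to 1 million per ml with fresh IL-2 at each split, which usually means daily at this stage. For the lysate:

1. Harvest while they're still growing well, usually by day 6 or 7, and keep the time since feeding consistent between batches.
2. Wash twice in cold PBS to remove serum protein.
3. Lyse on ice for 15 to 30 minutes at about 10 million cells per 100 to 200 µl of RIPA with protease inhibitors, adding phosphatase inhibitors for phospho blots.
4. Spin at about 14,000 g for 10 minutes at 4°C and freeze the supernatant in aliquots at minus 80°C.

Don't skimp on the protease inhibitors, as these cells are full of granzymes.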